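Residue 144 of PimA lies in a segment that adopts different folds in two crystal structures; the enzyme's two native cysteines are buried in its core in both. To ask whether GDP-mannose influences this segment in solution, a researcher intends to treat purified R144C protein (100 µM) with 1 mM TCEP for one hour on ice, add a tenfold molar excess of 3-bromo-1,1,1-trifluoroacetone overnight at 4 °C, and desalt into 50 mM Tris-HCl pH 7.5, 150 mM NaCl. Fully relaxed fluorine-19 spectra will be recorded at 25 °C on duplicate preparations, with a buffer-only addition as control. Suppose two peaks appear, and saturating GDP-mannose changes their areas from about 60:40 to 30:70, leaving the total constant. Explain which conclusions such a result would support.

Two fluorine peaks could represent two conformations or two labelled sites, so the native cysteines deserve consideration. Both are buried in both folds and should react slowly at 4 °C. Moreover, labels on separate sites cannot trade area in fully relaxed spectra. Mimicking the result would require substantial labelling of a buried cysteine plus a ligand-induced shift onto the other peak, which is unlikely.

TCEP can also consume the bromoketone, and both are present at 1 mM. This could lower labelling yield, but desalting removes the small products, and any residue would not exchange area in response to GDP-mannose.

The result therefore supports at least two environments for the probe at position 144, interconverting slowly relative to their frequency separation, with GDP-mannose shifting the equilibrium. The population ratio changes from 0.67 to 2.33, or 3.5-fold, corresponding to about 3 kJ/mol of relative stabilisation. The constant total supports redistribution without signal loss, and the 30% remaining at saturation suggests that both states bind donor. This is consistent with the two crystallographic folds coexisting in solution, although assigning each peak to a fold requires independent evidence, such as a fold-stabilising mutation.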